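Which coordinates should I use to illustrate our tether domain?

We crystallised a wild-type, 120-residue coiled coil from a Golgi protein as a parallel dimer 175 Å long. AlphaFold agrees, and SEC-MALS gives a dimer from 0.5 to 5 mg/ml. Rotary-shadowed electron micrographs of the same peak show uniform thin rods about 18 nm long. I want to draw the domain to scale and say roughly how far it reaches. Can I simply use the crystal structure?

Use the crystal dimer, and give its reach as about 18 nm.

The time to hesitate is when a crystal, a prediction and a mass are all you have. Crystallisation and AlphaFold can favour the same extended packing even though the dissolved chains bend into hairpins and form a four-helix dimer of identical mass. You would then need length and cross-sectional radius from size-exclusion-coupled X-ray scattering before quoting any reach.

Your micrographs already show the length of this very material outside the lattice. A folded-back version would be about 9 nm long, and the metal coat would not stretch that to 18 nm. The rods also match the expectation for continuous helix, since 120 residues at 1.5 Å each span 180 Å. You can therefore prepare the figure in the ordinary way.

1. Generate the biological dimer, applying crystal symmetry if the asymmetric unit holds only one chain. Choose the partner that shares the long hydrophobic seam.

2. Run the usual geometry and density validation, and note any terminal residues that were left unbuilt.

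3. Measure the distance between the first and last ordered alpha carbons of each chain, and state the residue range alongside the number.

4. Superpose the AlphaFold model and report the r.m.s.d. with the number of aligned residues. Keep the experimental coordinates for the main panel.

5. Draw the dimer with a scale bar, using dashed lines for unbuilt ends. Put a representative micrograph and the SEC-MALS trace beside it.

6. In the legend, attribute the atomic packing to crystallography, the number of chains to light scattering, and the length of the isolated particles to microscopy.

Round the reach to the nearest nanometre, since long coiled coils flex a little, and make clear that it refers to this domain alone.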